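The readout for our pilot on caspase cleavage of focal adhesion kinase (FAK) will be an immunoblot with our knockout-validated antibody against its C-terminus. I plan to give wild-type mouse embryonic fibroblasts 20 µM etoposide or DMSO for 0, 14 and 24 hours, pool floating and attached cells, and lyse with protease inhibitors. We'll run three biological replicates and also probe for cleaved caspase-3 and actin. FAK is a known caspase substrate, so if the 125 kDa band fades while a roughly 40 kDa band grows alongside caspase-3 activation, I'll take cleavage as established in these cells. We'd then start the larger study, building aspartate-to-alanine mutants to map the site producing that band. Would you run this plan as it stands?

The pilot has to justify a mutagenesis study, so what matters is whether the proposed pattern could arise without caspases cutting FAK. The collection is sound. Pooling floating and attached cells retains the apoptotic population, inhibitors limit proteolysis after lysis, and time-matched DMSO samples account for time in culture. A C-terminal antibody is also appropriate for a C-terminal fragment.

Knockout validation argues against an unrelated cross-reacting protein, but it cannot show how a product of the FAK gene was made. Full-length FAK could fade through reduced synthesis or general degradation in dying cells, so the inference rests mainly on the smaller band.

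That band has at least two other possible sources. Calpain can become active during cell death and also cuts FAK, releasing C-terminal fragments of broadly similar size. In addition, the FAK gene encodes FRNK, a separately transcribed C-terminal protein of about 41–43 kDa that this antibody would be expected to recognise. Whether etoposide induces either in these fibroblasts is unknown, but a roughly 40 kDa band would not distinguish them from a caspase product.

Cleaved caspase-3 does not resolve this, since parallel responses to DNA damage could rise together across these time points and do so in every replicate. Nor does FAK's status as a caspase substrate identify this particular band. If it has another source, the aspartate mutants could all fail to remove it, leaving months of work uninterpretable.

A few extra dishes would test caspase dependence first. Q-VD-OPh is preferable to z-VAD-FMK here, because the latter can also inhibit calpain. Protection would still allow a protease acting downstream of caspases, but direct cleavage is what the mutants would then test.

I would run the pilot with one addition, an etoposide plus Q-VD-OPh arm, using the planned caspase-3 blot to confirm that mature processing is blocked. Build the mutants only if inhibition suppresses the 40 kDa band and preserves full-length FAK.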